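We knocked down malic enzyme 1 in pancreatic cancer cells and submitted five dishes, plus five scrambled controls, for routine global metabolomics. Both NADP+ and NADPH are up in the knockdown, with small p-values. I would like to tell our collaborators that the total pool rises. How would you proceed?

Hold that claim. Knockdown can alter cofactor losses and ion suppression in routine extracts, so even well-controlled profiling can invert the direction.

See whether precursors and pentose phosphate intermediates contradict the rise, then remeasure fresh dishes regardless. Quench with cold 40:40:20 acetonitrile:methanol:water containing 0.1 M formic acid, and neutralize with ammonium bicarbonate after three minutes on ice. Quantify each form that day by calibrated, targeted LC-MS, confirming comparable spike recovery in both groups. Send your collaborators the direction given by summed moles per protein, noting any conflict with the original profile.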